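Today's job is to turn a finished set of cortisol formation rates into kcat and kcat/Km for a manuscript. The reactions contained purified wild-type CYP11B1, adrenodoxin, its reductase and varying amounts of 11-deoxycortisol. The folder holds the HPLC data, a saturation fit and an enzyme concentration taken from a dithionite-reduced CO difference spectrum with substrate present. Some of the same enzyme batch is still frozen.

Since kcat is Vmax/[E], my answer is only as good as that concentration, and it is probably low. CYP11B1 stays partly ferric in dithionite despite saturating substrate, and CO detects only the ferrous share. If half went uncounted, I would report twice the true kcat. I don't know the actual fraction, so I must remeasure.

The simplest route skips reduction. I'll thaw some enzyme, dilute it to around 1 µM and add 400 µM 11-deoxycorticosterone. Once the peak sits cleanly near 392 nm and ignores further steroid, A393 × dilution / 0.096 gives stock µM in a 1 cm cell.

Because that generic coefficient may also count inactive heme, I'll cross-check a fresh portion using 5 mM Cymal-5 without steroid, followed by dithionite and CO. Its absolute spectrum must show full conversion to 448 nm before I trust (ΔA450 − ΔA490) × dilution / 0.091. Otherwise I'll keep the ferric estimate.

Then I'll multiply both kcat and kcat/Km by old [E]/new [E]. Any repeat incubations stay free of Cymal-5, which may bind like substrate.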